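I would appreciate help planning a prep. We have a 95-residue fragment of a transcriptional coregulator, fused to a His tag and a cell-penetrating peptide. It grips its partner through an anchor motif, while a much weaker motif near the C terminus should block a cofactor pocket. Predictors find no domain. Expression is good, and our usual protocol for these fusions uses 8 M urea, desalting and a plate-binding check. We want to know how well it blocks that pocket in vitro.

The most important change is to leave out the urea. Even without a domain, your fragment may contain local structure that lets both motifs bind at once, and desalting may not restore it. The anchor would still pass your plate check. Overall binding might slip only a few-fold while pocket competition weakens by an order of magnitude or more.

1. Lyse cold with lysozyme. For nickel purification, start with 50 mM phosphate at pH 8 and 300 mM NaCl, adding 10, 20 and 250 mM imidazole for lysis, washing and elution. Avoid denaturants and heat through storage.

2. Make a weak-motif deletion and an inactive-anchor mutant by the same route.

3. Measure overall affinities in solution, since plate washes exaggerate differences in dissociation rate.

4. Set up fluorescence polarization with a probe specific to the cofactor pocket, measuring its Kd for every partner batch. If Kd is around 10 µM, try 1 µM probe and 4 µM partner.

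5. Titrate each fragment and fit the competition constant Kc. For total partner P, probe L and fragment C, with bound probe B, free partner is R = Kd × B/(L − B). Bound fragment is X = P − B − R, and Kc = R × (C − X)/X.

6. Compare the constants. Cooperating motifs give a Kc close to the overall dissociation constant and clearly outperform the deletion. A much higher Kc suggests mostly anchor-only binding. Simply having less active protein would weaken all readouts similarly.

7. If urea proves unavoidable, compare that product with a small native batch by competition. Check intact mass too, because losing your terminal motif would look similar.

This advice rests on one protein pair, with the structure inferred, so that comparison is how you learn the effect in yours. Denaturation reportedly aids cell entry, and chaperones might refold the fusion inside, but that needs testing and cannot rescue your in vitro assay.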